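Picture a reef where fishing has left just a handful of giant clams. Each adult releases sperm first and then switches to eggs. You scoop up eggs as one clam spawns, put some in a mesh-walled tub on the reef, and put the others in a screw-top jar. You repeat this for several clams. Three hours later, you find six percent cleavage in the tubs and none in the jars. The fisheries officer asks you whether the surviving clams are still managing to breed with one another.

You want to say six minus zero, so yes. But what else was in your scoop? The clam's own sperm was there, and giant clams can self. Every one of those embryos might have a single parent.

Surely the jar would have told you? You can't count on it. You looked once, at a different vessel. In coral there are hints that selfing can be almost absent at three hours and appreciable by six. That evidence is slight, so test it in your clams by counting at both times.

To learn whose sperm did the job, you have to examine the larvae. Rear them, sample the adults, and genotype everyone at a few hundred SNPs. Tell the paternity software that the mother can also be the father. Then count the larvae with alleles she couldn't have supplied, allowing for typing errors, and multiply that fraction by your six percent.

Suppose none of sixty qualifies. Three over sixty gives a 95% upper limit of about one larva in twenty, or 0.3% of eggs, and with few mothers even that is optimistic. Without genotypes, tell the officer, "At most six percent, and possibly none."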